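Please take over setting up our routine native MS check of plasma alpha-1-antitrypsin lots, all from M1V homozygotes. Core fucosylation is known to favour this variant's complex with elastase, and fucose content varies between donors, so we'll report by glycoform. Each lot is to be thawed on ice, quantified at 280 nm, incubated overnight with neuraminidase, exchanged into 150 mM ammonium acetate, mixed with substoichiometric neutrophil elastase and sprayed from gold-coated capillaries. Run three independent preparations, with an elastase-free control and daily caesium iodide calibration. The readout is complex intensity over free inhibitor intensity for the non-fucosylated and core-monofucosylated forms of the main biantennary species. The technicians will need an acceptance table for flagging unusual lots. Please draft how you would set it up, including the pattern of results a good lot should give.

An antitrypsin molecule has to reach the elastase still folded in its strained, active state, so I start with its night in neuraminidase. Warm, mildly acidic digestion conditions could encourage polymers or the latent form. Latent inhibitor has the same mass as active inhibitor and would inflate the free signal. Losing sialic acids also changes its charge towards strongly cationic elastase, so the known fucose preference may not carry over unchanged.

On meeting elastase, it becomes trapped in an essentially irreversible complex. The ratio therefore reflects active enzyme dose and competition between glycoforms, rather than an equilibrium affinity. Substoichiometric elastase limits digestion of the complex, and dividing by each free glycoform largely cancels donor differences in fucose content.

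However, the complex now carries elastase's own variably fucosylated glycans. An extra 146 Da could belong to either partner, so non-fucosylated inhibitor could be counted as fucosylated complex, mimicking the expected preference. The elastase-free control cannot reveal this. Fucose on an antenna also has that mass, but worries me less on the biantennary species, where core attachment should predominate.

I would keep your workflow with two precautions. First, measure each elastase batch alone and use its glycoform distribution to correct the complex intensities. Second, qualify a reference lot by comparing freshly thawed and overnight-digested material, confirming that activity and the fucose preference survive at near-neutral pH. The acceptance table should then use that reference's mean plus or minus three standard deviations as provisional limits. A good lot should show intact monomer, no complex without elastase, both corrected ratios within limits, and a fucosylated ratio probably somewhat above the non-fucosylated one. Two low ratios should flag inactive inhibitor, or weak elastase if the reference also falls. An unusual quotient of the ratios should prompt review, while unusual fucose abundance alone should not. I'm fairly confident about the overlap risk, but unsure how much preference will remain, so require it only if the reference shows it.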